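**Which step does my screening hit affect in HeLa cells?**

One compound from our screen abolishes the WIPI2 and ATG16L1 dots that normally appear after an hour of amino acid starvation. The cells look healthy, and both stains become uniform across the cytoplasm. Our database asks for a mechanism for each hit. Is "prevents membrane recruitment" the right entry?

**Best answer:** Enter "prevents detectable puncta" for now. Proteins dispersed across many tiny membranes also stain uniformly, so recruitment may have succeeded.

Repeat the exact treatment, break the cells without detergent, clear debris, and ultracentrifuge. Blot both proteins in lysate, supernatant and pellet. Normalize pellet signals to a membrane marker such as calnexin, then divide treated by vehicle. Separately, measure LC3-II, a lipidated mammalian ATG8, with and without bafilomycin A1.

Pellet depletion with unchanged totals supports defective recruitment or retention. Steady or rising pellet signals with reduced LC3-II production point to a later block.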